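Colony counting is meant to tell you how many living cells a culture holds. But Candida yeast lacking the wall-cutting enzyme Cht3 stay attached after dividing in rich broth. A whole cluster founds one colony, so clusters of four make the population look a quarter of its size.

Single-cell RNA sequencing is meant to describe one cell per well. Yet wells of sorted mouse white blood cells often contain haemoglobin transcripts, probably because small red cells ride along unnoticed. The record still says one cell, credited with extra RNA.

In both, a group passes for an individual, giving too few units and too much in each.

**Exercise**

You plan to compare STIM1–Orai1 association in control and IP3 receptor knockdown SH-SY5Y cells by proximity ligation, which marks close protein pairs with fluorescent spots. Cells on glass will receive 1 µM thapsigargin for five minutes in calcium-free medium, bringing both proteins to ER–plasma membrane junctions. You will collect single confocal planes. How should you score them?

**Solution**

The stimulus concentrates pairs in tiny sites, where several could register as one. A spot corresponds to the colony or well, and pairs to the cells within it. Spots can indeed grow while their number stays flat, so counting alone could miss both the response and its loss in the knockdown. Merging is an untested explanation, and some labs do see counts rise.

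Unlike the yeast clumps, these clusters are what you want to study, so keep them and test the readout. Amplify stimulated and unstimulated control cells together. Apply one threshold, without watershed splitting, and export count, total area and integrated intensity per cell. Divide total area by count for mean spot area. Adopt the measure that separates the controls most reproducibly, and only then examine the knockdown.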